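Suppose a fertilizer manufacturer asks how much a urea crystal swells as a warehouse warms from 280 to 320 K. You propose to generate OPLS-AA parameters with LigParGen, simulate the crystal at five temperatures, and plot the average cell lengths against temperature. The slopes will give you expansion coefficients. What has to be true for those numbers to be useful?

You must still have a crystal. LigParGen's urea can go amorphous at 300 K, although the evidence is just one visually judged instance. Your slopes would then describe a disordered solid, however convincing the minimized cell and cohesive energy looked. Despite its label, this is effectively another force field than tabulated OPLS-AA, and it makes solutions too dense as well.

So start from tabulated OPLS-AA or GAFF-D3. Check solution density and diffusion against experiment, watch the packing for about 10 ns at each temperature, and fit only runs that keep the experimental arrangement.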